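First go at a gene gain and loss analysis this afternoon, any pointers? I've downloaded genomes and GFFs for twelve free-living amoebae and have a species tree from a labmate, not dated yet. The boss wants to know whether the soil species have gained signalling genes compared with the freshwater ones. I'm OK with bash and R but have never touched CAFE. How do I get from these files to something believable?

Use OrthoFinder to build families, CAFE5 to reconstruct changes, and a phylogenetic regression to test habitat. First mark soil and freshwater on your tree. If the soil species form one clade, you have only one transition, and can describe gains but hardly attribute them to soil.

This afternoon, keep the longest isoform per gene with AGAT, extract proteins with gffread and run BUSCO in protein mode. Amoebae often score modestly, so look for outliers in missing or duplicated genes. Uneven annotation is the main source of false gains, along with bacterial contigs and transposons, so clean those out and ideally reannotate outliers. Leave OrthoFinder and InterProScan running overnight. Define signalling by domain before seeing results, for example protein kinases, histidine kinases, GPCRs, small GTPases and cyclases.

CAFE needs a rooted, binary, ultrametric tree, but relative ages will do. If yours has branch lengths, use chronos in ape and scale the root to 100, remembering that rates are then in arbitrary units. Otherwise, estimate lengths from single-copy orthologues first.

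Format Orthogroups.GeneCount.tsv as description, family ID and species columns matching the tip names, dropping Total. Set aside families with 100 or more copies in any species and examine them separately, as they may include your kinases. Fit the base model, estimate an error model with -e, then try two to four rate categories with -k. Repeat runs to check convergence.

CAFE assumes each family was present at the root, which is shaky if you span groups as distant as Naegleria and Acanthamoeba. In that case, analyse clades separately or use Count, which allows families to originate.

For your boss's question, model log signalling gene count against habitat in phylolm, with log total gene count as a covariate. Twelve species give limited power, so report effect sizes and drop each species in turn. Before presenting a favourite gain, search the freshwater genomes with miniprot for copies their annotations missed. If the gained copies are nearly identical, align their flanks too. Shared neighbours usually mean haplotypes or segmental duplication, but viral polymerase or capsid genes in the repeated block suggest an integrated virus bringing one host-like gene per insertion. In that case, screen all twelve genomes for it and recount without the virus-borne copies.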